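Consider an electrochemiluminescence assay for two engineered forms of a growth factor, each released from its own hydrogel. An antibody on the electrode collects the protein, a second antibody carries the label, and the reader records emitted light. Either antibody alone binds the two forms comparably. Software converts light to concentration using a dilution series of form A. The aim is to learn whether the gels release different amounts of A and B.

Give B its own calibration curve before comparing release. The reason follows from how the light arises.

Signal requires both capture and detection of the captured molecule. Write A's signal as S = f(c), where c is concentration. If captured B is detected with a different efficiency, perhaps because capture disturbs a remote epitope, the simplest model is S = f(rc). Single-antibody affinities do not determine r, because they omit the second binding event.

The software inverts f and therefore reports rc. The reported ratio of B to A is then r times the true ratio. If r were 0.25, identical release would look fourfold different.

Now dilute by d and multiply back: d × rc/d = rc. Every dilution agrees on the wrong answer. Likewise, log(rc) = log(r) + log(c), so the curves remain parallel.

Finding r requires knowing c independently. Purify both forms from the host and process that supplied the gels, measure A280, and titrate them together in release medium. Calculate r = apparent B / known B. Divide existing B readings by r only if it is constant; otherwise rely on B's curve alone.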